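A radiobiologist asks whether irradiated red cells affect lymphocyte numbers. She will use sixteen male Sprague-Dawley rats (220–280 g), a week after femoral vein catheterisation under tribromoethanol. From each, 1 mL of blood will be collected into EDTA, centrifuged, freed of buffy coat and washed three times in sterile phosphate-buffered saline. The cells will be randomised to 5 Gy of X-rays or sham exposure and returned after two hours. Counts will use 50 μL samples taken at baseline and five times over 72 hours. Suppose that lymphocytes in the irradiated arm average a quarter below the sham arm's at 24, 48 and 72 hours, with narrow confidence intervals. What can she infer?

Bleeding, washing and reinfusion can damage red cells and stress a rat, and stress can lower lymphocyte counts. To explain this result, however, the handling would have to differ between arms. Both undergo the same surgery, collection, washes, two-hour delay and sampling, and irradiation is assigned at random. The burden is also modest: 1 mL is roughly 6% of a rat's estimated 16 mL blood volume, the red cells are returned, and the six samples total only 0.3 mL. Handling might shift both arms from baseline, but it would not produce a sustained 25% gap between them.

She can therefore infer that returning autologous, washed red cells exposed to 5 Gy lowers circulating lymphocyte counts by about a quarter relative to sham-exposed cells, from 24 to at least 72 hours, in these male rats. Because the animals themselves were never irradiated, this is an indirect effect conveyed by the reinfused preparation. Whether the lymphocytes die, move into tissues or are replaced more slowly is the question for her next experiment.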